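How much can a disabled system still do? Bacteria need so little biotin that a crippled biotin-making enzyme, if overproduced, can keep them growing. The catalytic residue that it lacks then looks unnecessary, although the enzyme barely works.

In flies, a drug-stabilised repressor meant to postpone gene knockdown until adulthood holds only partly at 25°C. Damage done during development then passes for rapid adult decline. Each time, activity assumed to be absent shapes the result.

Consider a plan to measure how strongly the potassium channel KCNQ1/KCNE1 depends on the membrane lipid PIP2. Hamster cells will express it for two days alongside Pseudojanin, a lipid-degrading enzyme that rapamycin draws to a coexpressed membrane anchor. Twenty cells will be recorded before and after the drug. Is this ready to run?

The "before" reading is presumed untouched, yet a small leak matters whenever the target is sensitive. Like the crippled enzyme, unrecruited Pseudojanin is handicapped but plentiful. Like the flies, the cells may be affected before observation starts. With little current left to lose, a highly dependent channel could look indifferent.

The plan needs another group. Pseudojanin is active without the drug, and with its anchor can all but erase this current, though experience varies between laboratories. Check by recording 10–25 untreated cells against as many carrying catalytically dead enzyme plus anchor. Keep those with feeble currents, and divide by capacitance to allow for cell size. Take before-and-after ratios at face value only if these baselines agree.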